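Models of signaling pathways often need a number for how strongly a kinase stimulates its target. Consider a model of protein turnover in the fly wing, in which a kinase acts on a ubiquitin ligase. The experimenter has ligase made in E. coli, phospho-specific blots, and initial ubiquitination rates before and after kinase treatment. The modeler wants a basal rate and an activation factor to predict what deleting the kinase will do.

The prediction rests on the basal rate, which must come from unphosphorylated ligase. Protein fresh from bacteria may already carry activating Ser/Thr phosphate. Using it would inflate the basal rate, push the activation factor toward one, and make the deletion look harmless. The extent of host modification is poorly known, so no standard correction exists.

Measure the baseline directly. Reserve some starting material, digest a portion with lambda phosphatase until the ratio of phospho-signal to tag signal bottoms out, and process a mock in parallel. Remove the phosphatase, then incubate the digested protein with ATP and either active or catalytically dead kinase. Blot all samples and measure rates at equal ligase concentration.

The basal rate is that of digested ligase given dead kinase. The activation factor is the rephosphorylated rate divided by this basal rate.

Accept these values when the mock resembles the starting material and any lost activity substantially returns with kinase. Otherwise, handling damage may be masquerading as regulation. Incomplete stripping or rephosphorylation can still shrink the factor, and the prediction needs separate testing in flies.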